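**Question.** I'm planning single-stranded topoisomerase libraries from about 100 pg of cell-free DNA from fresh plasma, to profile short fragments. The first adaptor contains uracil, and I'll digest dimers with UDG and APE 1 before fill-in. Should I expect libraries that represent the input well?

**Best answer.** You are exposing the whole sample to a cleanup, and cleanups can remove vulnerable material unnoticed. Baculovirus stocks filtered after concentration, for instance, still deliver genes but can lose much of their protein delivery, probably because cargo escapes through torn envelopes.

For UDG to do comparable harm, the inserts must contain uracil. Ancient DNA does, and can lose its 3′ C-to-T damage signal despite normal yield and mapping. Fresh cell-free DNA has negligible uracil, so essentially only your adaptor is attacked.

Expect few dimers and no appreciable distortion from digestion, which is the preferred method for such scarce input. Add 1 µL of each enzyme to the 50 µL PCR mix, incubate at 37°C for 15 minutes, fill in at 72°C for five minutes, and amplify.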